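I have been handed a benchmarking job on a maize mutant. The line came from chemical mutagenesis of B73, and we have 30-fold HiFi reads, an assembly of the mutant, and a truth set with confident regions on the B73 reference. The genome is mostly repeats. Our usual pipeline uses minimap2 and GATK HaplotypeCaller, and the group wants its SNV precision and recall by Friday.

Repetitive plants make me wary when they differ structurally from their reference. Reads from sequence the reference lacks then map confidently inside trusted regions, which can cost more accuracy than polyploidy. There I would expect Winnowmap2 to trail minimap2, despite their tie in humans, and I would simulate reads and filter them by origin.

But this mutant is B73, mapped to B73. Essentially every read has a proper home, so that simulation would tell me little. I will run the usual pipeline, score within the confident regions, and report precision, recall and F1.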